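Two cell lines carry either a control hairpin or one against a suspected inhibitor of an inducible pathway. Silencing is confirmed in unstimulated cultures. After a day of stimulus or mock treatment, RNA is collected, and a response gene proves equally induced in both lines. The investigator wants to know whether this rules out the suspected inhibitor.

**Why is that conclusion premature?**

Stimulation sometimes restores a silenced transcript, even without changing it in controls. How often is unknown, so each experiment needs checking.

**What is the check?**

Quantify the target in the harvested RNA from all four groups. For each treatment, the proportion remaining is 2^−(ΔCq_knockdown − ΔCq_control), where ΔCq is target Cq minus reference Cq.

**What if stimulation pushes that proportion toward 1?**

The knockdown has faded, leaving the question open. Repeat the test independently of RNA interference, by deleting the gene or acutely inhibiting its protein.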